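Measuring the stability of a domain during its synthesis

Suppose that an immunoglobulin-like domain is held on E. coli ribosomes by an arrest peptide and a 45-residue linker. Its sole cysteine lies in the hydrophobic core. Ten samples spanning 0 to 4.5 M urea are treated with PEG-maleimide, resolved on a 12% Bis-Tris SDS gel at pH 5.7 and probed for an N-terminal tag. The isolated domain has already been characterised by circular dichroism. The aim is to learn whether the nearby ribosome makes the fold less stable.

The bands on such a blot arise from chains still joined to tRNA, a linkage that the acidic gel preserves. Unfolding exposes the cysteine, and attachment of PEG produces a second, slower species. Urea can also alter the picture in another way, because peptidyl-tRNA incubated at intermediate concentrations may run ahead of its urea-free counterpart, even after SDS treatment. A reader who expects straight rows may diagnose proteolysis, chain release or a folding transition, or may measure partly empty membrane.

Band assignment therefore comes first. Prepare the titration without PEG-maleimide and locate the peptidyl-tRNA in every lane. Once incubation is complete, treat some of each sample with RNase A and electrophorese it alongside. When the digested material lies at a uniform free-chain position, the displacement depends on the attached tRNA and does not indicate a shortened or unfolded protein. Remaining irregularities point to incomplete digestion, proteolysis or gel distortion.

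Changes in RNA structure and ribosome disassembly are possible explanations, but neither is proven. Since the evidence is limited to one protein system, use these control lanes to find how far the band moves, over what range, and whether it returns at high urea.

For the measurement itself, allow at least two hours in urea at 10 °C, react with 2 mM PEG-maleimide for ten minutes, and stop with excess DTT. Draw boxes separately for each lane, confirming that the species are resolved and the exposure is linear. Compute f = labelled/(labelled + unlabelled) and fit

f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT].

Here a is the folded baseline, b the amplitude, C the midpoint and m the denaturant dependence. Exclude concentrations above about 3 M unless ribosome integrity has been shown independently, since peptidyl-tRNA can outlast the ribosome. Hold m at the isolated domain's value, assuming that tethering leaves it unchanged.

Finally, compare the unfolding free energy, mC, with that of the isolated domain. Trust a difference once labelling of the free domain agrees with circular dichroism and a very long linker gives nearly the same stability.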